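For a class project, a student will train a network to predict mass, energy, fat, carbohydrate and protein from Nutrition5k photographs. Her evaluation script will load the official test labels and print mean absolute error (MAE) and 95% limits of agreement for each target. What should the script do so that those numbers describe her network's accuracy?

Begin with how a label is made. A nutrient total is Σwᵢcᵢ, where wᵢ is an ingredient's weight and cᵢ its content per gram. Overstating one weight by d adds E = dcᵢ to the total. The network still sees a normal portion, so it misses by roughly E.

With k such labels among n, MAE gains about kE/n and residual variance gains about kE²/n. The limits, which are the mean residual ± 1.96 standard deviations, grow accordingly. In Nutrition5k, fewer than 1% of test dishes stretch the mass, energy and fat limits as much as tenfold.

Why can so few do so much? The cause is the squaring, which is a matter of arithmetic. If one label in 200 were 4,000 g too high, MAE would gain about 20 g, while a standard deviation of 40 g would become about 285 g. Acting on this doesn't require knowing how the wrong weight got recorded.

The script should therefore flag impossible totals, unusual ingredient weights and ingredients that don't sum to the dish mass. She should correct gross errors against the photographs, recompute every target, and print original and corrected scores with the number of records changed.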